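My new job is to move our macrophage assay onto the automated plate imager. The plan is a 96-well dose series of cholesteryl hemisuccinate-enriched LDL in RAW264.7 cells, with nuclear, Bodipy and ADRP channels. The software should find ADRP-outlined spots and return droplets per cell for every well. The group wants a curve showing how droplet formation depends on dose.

The software will accept any ADRP outline, and that worries me. By confocal, these cells show good ADRP rings after hemisuccinate loading even though the lipid is likely mostly in endolysosomes. My curve might climb without droplets increasing to match. Since labs get differing results, I need to see what ours do.

I'll give the spare channel to LAMP-2 and confirm that one permeabilization keeps it, ADRP and Bodipy intact. Each plate gets acetylated LDL wells for true droplets, native LDL wells for baseline and a viability readout, because hemisuccinate is toxic.

I'll also take some triple-stained wells to the confocal and look for LAMP-2 peaks bracketing Bodipy in single slices. Shared rings would rule out ADRP alone, whereas separate rings would give me two populations to count.

My first scoring attempt will keep ADRP-positive spots below a LAMP-2 threshold that leaves control droplets negative. Double-positive and unresolved spots get separate outputs. I'll hold the full dose series until the imager's calls match the confocal profiles.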